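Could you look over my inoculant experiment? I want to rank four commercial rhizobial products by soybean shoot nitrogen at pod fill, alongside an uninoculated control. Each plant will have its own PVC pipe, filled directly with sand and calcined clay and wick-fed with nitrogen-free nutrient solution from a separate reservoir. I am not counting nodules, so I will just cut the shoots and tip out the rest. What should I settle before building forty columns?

Put a polyethylene sleeve in all forty pipes, including the controls. Under these conditions, soybean in bare PVC is stunted and roots shallowly, while sleeved plants stay healthy and set seed. Total shoot nitrogen is dry mass multiplied by nitrogen concentration, so poor growth enters your result even if you never examine a root. It could hide real differences among inoculants.

Slide the tubing in before filling, and keep the lower end open for wicking. Use 60% granitic sand and 40% Safe-T-Sorb by volume. Avoid Turface here, as it wicks well but leaves plants with brown, dead spots, and they often die before maturity. Raise plants to maturity in any other clay before adopting it.

Your pipe stock or cultivar might behave differently. To justify going without sleeves, first randomize about five lined and five bare columns, all with identical complete fertilizer and plenty of water. At maturity, they must clearly match in shoot mass, rooting depth and leaf health. For this run, build all forty with sleeves.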